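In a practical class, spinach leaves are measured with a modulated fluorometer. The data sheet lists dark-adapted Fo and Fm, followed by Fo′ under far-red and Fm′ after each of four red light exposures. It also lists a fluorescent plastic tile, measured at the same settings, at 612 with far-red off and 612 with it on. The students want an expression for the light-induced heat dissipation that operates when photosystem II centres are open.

Fluorescence competes with basal losses k, photochemistry p and induced quenching n. First subtract the constant photosystem I signal, either measured or varied around 30% of Fo. With A proportional to measuring-light intensity, the remaining signals are:

Fm = A/k

Fo = A/(k + p)

Fo′ = A/(k + p + n)

Hence Fo/Fo′ − 1 = n/(k + p). Multiplying by Fm/Fo = (k + p)/k gives open-centre non-photochemical quenching:

NPQopen = n/k = (Fo/Fo′ − 1) × Fm/Fo

This requires A to stay constant. Where built-in far-red strengthens the measuring light, Fo′ is inflated and must first be divided by an inert standard's on/off ratio. Here the tile gives 612/612 = 1, so the students can apply the formula without that adjustment.

Closed centres have p = 0, giving NPQclosed = Fm/Fm′ − 1. For F′ read just before a pulse with centres reopened, Fm/F′ − 1 = p/k + NPQopen. Plotting this against NPQclosed for one leaf therefore checks the open-to-closed ratio through its slope.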